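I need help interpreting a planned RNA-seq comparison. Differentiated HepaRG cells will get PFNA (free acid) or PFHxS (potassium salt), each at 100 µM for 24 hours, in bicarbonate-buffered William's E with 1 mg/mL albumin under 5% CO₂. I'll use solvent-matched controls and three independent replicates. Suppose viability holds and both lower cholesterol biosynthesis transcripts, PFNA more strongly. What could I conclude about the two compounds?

My first question is whether comparing a free acid with a potassium salt builds in a difference. Both compounds are essentially fully ionised at culture pH, so the cells meet the anions either way. PFNA adds 0.1 mM of protons to roughly 26 mM bicarbonate under controlled CO₂, which shifts pH by less than 0.01 unit. PFHxS adds 0.1 mM potassium to about 5 mM already present, a change of around 2%. I would need far larger shifts to explain a coordinated change in cholesterol biosynthesis transcripts, so I can set the chemical form aside.

Then I wonder whether equal doses give equal exposure. Albumin at 1 mg/mL is about 15 µM, and each molecule can bind several of these anions, so a meaningful share of each compound may be bound. Their uptake can differ too, with the longer PFNA likely to partition more into cells. That could contribute substantially to the gap, but it is part of how the compounds behave in this medium. It would only undermine a claim about potency per molecule inside the cell, which would need measured cellular concentrations.

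I would conclude that both compounds lower cholesterol biosynthesis gene expression in differentiated HepaRG cells without overt cytotoxicity, and that PFNA does so more strongly at a nominal 100 µM over 24 hours in this medium. I would support that ranking with the direct PFNA-versus-PFHxS contrast across genes such as HMGCR, HMGCS1 and SQLE. The pattern is consistent with reduced SREBP-2 activity, although transcripts alone establish neither that mechanism nor reduced cholesterol synthesis. One concentration gives no potency ratio, and because the compounds differ in both chain length and head group, I would not assign the difference to either feature alone. The comparison itself is sound as planned.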